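When does a tagged molecule stop being a fair substitute for the original? For the enzyme ProcM, which closes rings in peptides, a short FLAG tag on the substrate can be enough. Modification fails, possibly owing to the tag's concentrated charge, and a competent enzyme appears dead.

In the parasite Toxoplasma, a kinase fused to a fluorescent protein and a degradation switch can support gliding poorly before the switch is thrown, probably because the fusion is cumbersome. Depleting it then seems harmless. Small or large, an attachment belongs to the molecule that partners actually meet.

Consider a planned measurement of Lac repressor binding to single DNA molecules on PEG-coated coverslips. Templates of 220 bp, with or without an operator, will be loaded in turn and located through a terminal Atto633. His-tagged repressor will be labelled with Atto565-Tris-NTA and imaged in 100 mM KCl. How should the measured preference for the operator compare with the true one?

Once again a modified molecule represents an unmodified one, and may lose interactions or acquire them. DNA takes the place of the peptide or kinase, and Atto633 that of the tag. Here acquisition is the concern, since qualitative evidence on polystyrene indicates that Atto633 attracts Atto565-Tris-NTA. Carry-over to this system is unproven, but PEG is unlikely to prevent contact between dyes. Suspect extra events on both templates, and hence an underestimated preference.

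Whereas those tags are swapped for milder ones, a mapping dye should be cut off before protein is added. Bleaching leaves potentially sticky material behind. Design the labelled primer with a unique NdeI site about six bases from its 5′ end, then map, digest, wash and reject spots that stay fluorescent. Test cut and uncut operator-free DNA with labelled repressor and with free label, and omit digestion only if the two templates behave alike.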